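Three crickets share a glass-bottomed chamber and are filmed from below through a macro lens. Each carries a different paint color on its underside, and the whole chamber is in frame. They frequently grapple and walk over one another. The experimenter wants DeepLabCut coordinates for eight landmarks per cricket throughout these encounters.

Consider how a correct coordinate arises. In multi-animal mode, a point must pass three stages, so

P(correct) = P(detected) × P(assembled correctly | detected) × P(linked correctly | both).

Overlap threatens every factor, because neighboring points could belong to either body. Additional labels do little to remove that ambiguity, and points get dropped.

However, the paint already displays identity, and the group never changes. The image can therefore be treated as one object with 3 × 8 = 24 distinct parts. Assembly and linking disappear, leaving only the harder detection task of finding each named part.

Accordingly, set `multianimal=False`, define `yellow_head`, `pink_head` and so on, and label every cricket by color, including many grapples. Add about 200 frames per round until held-out accuracy flattens.

Every part now receives a prediction, but it may be misplaced. Compare both modes on held-out grapples using correct points divided by all hand-labeled points, which penalizes errors and omissions alike. That check matters here because experience with this approach comes mostly from mice.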